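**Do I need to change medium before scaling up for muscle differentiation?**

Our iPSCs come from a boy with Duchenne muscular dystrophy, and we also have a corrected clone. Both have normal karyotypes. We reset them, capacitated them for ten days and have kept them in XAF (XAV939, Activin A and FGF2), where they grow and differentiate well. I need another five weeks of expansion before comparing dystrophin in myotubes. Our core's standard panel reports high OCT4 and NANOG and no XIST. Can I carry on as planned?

**Best answer**

Yes, you can stay with XAF.

The medium becomes a concern for X-linked work when the reset cells are female. Capacitation leaves them with a newly inactive X, which can lose its XIST coating and H3K27me3 domain during expansion. Genes on that chromosome may then switch back on and confuse a disease comparison. For such cells, the limited evidence favors E8, because the Wnt inhibition in XAF does not hold the silencing in place.

Your donor is a boy with a normal karyotype. Each clone has a single, active X, so there is no silent dystrophin allele waiting to reactivate. Undetectable XIST is the expected result, and a normal scale-up is appropriate.

1. Freeze backup vials of both clones now, so that a culture accident does not send you back to resetting.
2. Expand them side by side with the same medium lot, coating and splitting schedule. Keep their passage numbers close so that culture history does not masquerade as an effect of the correction.
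3. Before differentiation, recheck pluripotency, karyotype and mycoplasma status. Genotype the dystrophin locus as well, since identity profiling will not distinguish two clones from the same donor.
4. Run several independent differentiations, including both clones in each. Treat the differentiation run as your replicate.
5. Measure dystrophin alongside a muscle marker such as myosin heavy chain. A culture that forms fewer mature myotubes will contain less muscle dystrophin regardless of its genotype.
6. Compare the clones within each run, and report how much that difference varies between runs.

You do not need an E8 comparison or an XIST and XACT imaging series for this experiment. Do state in your methods that the cells were reset, because that removes most imprints in male cells too, and capacitation does not bring them back.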